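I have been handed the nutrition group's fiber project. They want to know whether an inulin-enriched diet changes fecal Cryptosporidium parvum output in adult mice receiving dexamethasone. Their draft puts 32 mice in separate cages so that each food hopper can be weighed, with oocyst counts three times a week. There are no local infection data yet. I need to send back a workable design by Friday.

I will recommend four mice per cage, with food intake recorded by cage. Individual intake would be nice to have, but isolation could cost us the infection we want to measure. I would expect only a little over half of solitary mice to shed, against nearly all grouped ones, and at far lower counts. A modest dietary effect could disappear among the zeros.

That gives me four randomized cages per diet, from a single shipment because gut microbiota vary between lots. Tail marks and ten-minute stays in clean beakers will preserve individual samples.

Is that enough? My inflation factor is 1 + 3ρ. If the within-cage correlation ρ is 0.2, sixteen mice are worth ten independent ones, so I may need more cages. I will analyze log(mean count + 1) per mouse, nonshedders included, with cage as a random effect.

The housing evidence is limited, the mechanism is unknown, and I cannot assume pairs would do. I will first pilot fours on our control diet to get realistic shedding and variance.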